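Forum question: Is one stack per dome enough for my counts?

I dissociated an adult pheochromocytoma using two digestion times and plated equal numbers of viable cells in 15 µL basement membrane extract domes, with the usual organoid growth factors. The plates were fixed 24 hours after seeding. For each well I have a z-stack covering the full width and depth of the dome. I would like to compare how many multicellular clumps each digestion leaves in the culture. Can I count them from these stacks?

Best answer: Yes, you can. Imaging only the dome becomes misleading in longer pheochromocytoma cultures, where cells migrate out, organoids appear beyond the matrix from about two weeks, and the interior later contracts into a dense cluster. You fixed your plates after 24 hours, well before any of that, so the clumps are still where you embedded them. Count through each stack with a single size threshold, taking care to score each clump once. Then divide by viable cells plated and compare the two digestions.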